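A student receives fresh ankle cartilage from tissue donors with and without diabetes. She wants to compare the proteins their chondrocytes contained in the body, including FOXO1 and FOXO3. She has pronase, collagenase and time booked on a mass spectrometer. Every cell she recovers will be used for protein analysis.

1. She should fix the cartilage before digesting it. Under what conditions?

She should use 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. Otherwise, living cells react to isolation, and FOXO1 and FOXO3 fall.

2. Why not simply digest quickly with a translation inhibitor?

Signaling and degradation would continue, draining away short-lived proteins.

3. Will fixed tissue still give usable data?

Yes. Such mild crosslinking allows cell release and measurement of about 7,000 proteins by LC-MS/MS, giving an approximation of their state in the ankle.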